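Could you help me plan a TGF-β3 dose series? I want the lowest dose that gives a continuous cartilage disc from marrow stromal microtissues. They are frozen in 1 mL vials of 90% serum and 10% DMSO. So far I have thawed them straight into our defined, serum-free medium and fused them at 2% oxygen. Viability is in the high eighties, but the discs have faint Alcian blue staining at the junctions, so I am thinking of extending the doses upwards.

Change the thaw before raising the dose. Your transfer may be killing the cells on each microtissue's surface, probably by withdrawing protein too suddenly. They are too few to lower viability much, but they line every junction, and growth factor cannot make dead cells secrete glycosaminoglycan.

First, keep protein high while the DMSO leaves. Thaw at 37 °C and wash each vial in 10 mL of DMSO-free medium with 90% serum. Give five minutes in 50% serum, five in 10%, and a final wash before resuspending in your defined medium. Prewarm everything.

Second, pilot this at your present dose beside your old procedure and never-frozen microtissues of the same donor and age, all at 2% oxygen. The supporting work is small and the oncotic explanation unconfirmed. Look for dead outer cells by confocal live/dead imaging, with an ethanol-killed control, and score junctions and Alcian blue-positive area on day fourteen. Resazurin alone can mislead after thawing.

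Third, titrate using freshly thawed, stepwise-washed material. Stromal discs may remain slightly paler than never-frozen ones even with good handling.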